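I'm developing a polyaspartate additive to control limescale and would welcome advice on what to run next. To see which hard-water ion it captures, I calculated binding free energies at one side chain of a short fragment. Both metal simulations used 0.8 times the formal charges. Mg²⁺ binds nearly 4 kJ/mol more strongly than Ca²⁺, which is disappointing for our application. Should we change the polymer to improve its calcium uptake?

Most people would begin screening other polymers with the same settings, but every carboxylate candidate could inherit the same distortion. At 0.8, magnesium binding can be realistic while calcium binding comes out about 3 kJ/mol too weak. That would account for most of your disappointment.

Spend your next runs on acetate, whose affinities are known experimentally. Prepare one neutral box with calcium and acetate charges scaled by 0.85, and another with magnesium and acetate scaled by 0.80. Use metadynamics to drive both the ion's approach and its loss of water.

Aim for standard binding free energies between −6.8 and −2.5 kJ/mol for calcium and between −7.3 and −3.4 for magnesium, changing each factor separately as needed. Confirm that metal–oxygen distances stay near 0.23 and 0.21 nm, respectively.

Next, return to your fragment with the fitted charges and see whether its preference clearly exceeds acetate's. Do not multiply a correction by the number of side chains, because the error may not be additive. Transfer to polymers is uncertain, so measure binding before reformulating.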